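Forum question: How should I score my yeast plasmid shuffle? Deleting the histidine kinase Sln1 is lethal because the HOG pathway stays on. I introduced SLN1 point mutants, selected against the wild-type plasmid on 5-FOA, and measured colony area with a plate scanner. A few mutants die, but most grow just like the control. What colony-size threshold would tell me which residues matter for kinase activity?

Best answer: No threshold can clear the healthy mutants. Growth is a downstream reporter, and once Sln1 supplies enough phosphate to keep HOG quiet, extra activity need not make colonies larger. A substantially impaired enzyme may pass, especially if overexpressed. More plates or a Western blot will not settle it.

Purify the kinase-containing portion of each variant, beginning with the healthy growers. Sln1 carries a receiver domain, so change its accepting aspartate to alanine in both variants and reference. Include a negative control with alanine replacing the phosphoaccepting histidine.

Incubate equal protein amounts with [γ-32P]ATP, sample within the reference's linear range, and run SDS-PAGE. Divide background-subtracted radioactivity by Coomassie signal, fit the slope against time, and divide by the reference slope. Do this at least three times.

Pick a cutoff beyond the scatter among reference preparations; half is reasonable but arbitrary. A healthy grower clearly below it identifies an important residue, provided the protein has not aggregated or been damaged during purification.

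If you only want to know which residues growth requires, your plates suffice.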